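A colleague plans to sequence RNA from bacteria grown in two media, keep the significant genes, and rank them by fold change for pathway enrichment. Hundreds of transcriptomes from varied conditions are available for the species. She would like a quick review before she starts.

Ranking by fold change is customary, but it can partly reflect how variable genes are in general. In M. tuberculosis, this favors habitually variable pathways. For her species, she should estimate each gene's variability from the existing transcriptomes, allowing for mean expression, and correlate it with absolute log fold change among significant genes. If the correlation is positive, she should regress variability out and report enrichment both ways. Adjustment isn't proven more accurate, so pathways it adds need independent confirmation, and those it removes remain candidates. I recommend proceeding with that addition.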